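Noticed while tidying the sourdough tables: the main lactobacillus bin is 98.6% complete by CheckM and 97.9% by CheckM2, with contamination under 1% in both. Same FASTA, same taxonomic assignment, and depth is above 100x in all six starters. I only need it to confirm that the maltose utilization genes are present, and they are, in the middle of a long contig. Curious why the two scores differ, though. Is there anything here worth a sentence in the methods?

Nothing is wrong, and a gap of 0.7 percentage points is well within either tool's error. CheckM counts lineage-specific single-copy markers, while CheckM2 predicts completeness from broader genome features using machine learning, so they rarely match exactly. Neither score affects your finding that the maltose genes are present.

The difference needs no explanation in the methods. Just add the version numbers to something like: "The bin was estimated to be 98.6% complete by CheckM and 97.9% by CheckM2, with contamination below 1% in both."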